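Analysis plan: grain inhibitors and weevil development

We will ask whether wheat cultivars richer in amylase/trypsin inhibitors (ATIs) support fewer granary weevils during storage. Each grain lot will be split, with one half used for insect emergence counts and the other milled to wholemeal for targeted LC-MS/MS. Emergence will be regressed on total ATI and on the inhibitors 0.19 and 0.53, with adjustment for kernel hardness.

These predictors depend on the extraction, which we will settle before fitting any model. Hot propanol/Tris/DTT with acetone precipitation is attractive for its initial protein yield, but in some wheat flours it returns less total ATI than ammonium bicarbonate, and considerably less 0.19, 0.53 and WASI. Only WCI comes out higher. A shortfall that varies by cultivar could distort the regression even with uniform handling.

Our default will be two extractions of 50 mg flour, each in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) for 30 minutes at 22°C. Supernatants from centrifugation (3,550 × g, 25 minutes) will be pooled and vacuum-dried.

Because the advantage is not seen in every laboratory, one representative flour will first undergo both workflows in triplicate with labelled peptide standards. We will compare all three predictors per gram of flour, correcting for the fraction of extract carried forward. Propanol will be acceptable only if it matches or exceeds bicarbonate on all three. Failing that, all values entering the weevil model will come from bicarbonate extracts.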